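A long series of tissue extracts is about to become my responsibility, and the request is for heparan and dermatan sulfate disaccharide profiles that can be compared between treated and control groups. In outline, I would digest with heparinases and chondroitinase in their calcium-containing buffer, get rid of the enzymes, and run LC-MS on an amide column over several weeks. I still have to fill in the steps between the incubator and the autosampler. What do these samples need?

My first instinct is to heat them and use any plate with the right cutoff. EDTA looks like a redundant stop reagent, and I dislike putting nonvolatile additives into an electrospray source. But what I need most is separation that lasts, and an amide column fed calcium-containing digests loses it relatively quickly without EDTA. With EDTA, it is maintained. I am relying on bench experience with Waters BEH Amide here, with no head-to-head comparison behind it. That is enough for me to include it, and on a different amide column I would keep it as a precaution of unknown benefit.

Could I just remove the calcium? That would help if free calcium is what harms the column. EDTA might instead be stripping or masking metals in the column and plumbing that catch negatively charged disaccharides, and adding it covers both possibilities. The filter won't do the job either, since a 30 kDa membrane passes small ions.

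Next comes the plate. Cutoff and recovery don't tell me what washes out of it. Polyethersulfone and polypropylene plates are seen in practice to leach plenty of PEG-like polymer into water/acetonitrile, and PEG can cut my ion signal. I won't assume that a prerinse or an aqueous sample solves this, as neither is tested. Cellulose largely avoids the polymers and loses very little internal standard. I'll request Millipore MSUN03010 by catalog number, since the same membrane gets called both regenerated cellulose and cellulose acetate.

That settles my protocol. Once digestion finishes, I'll add EDTA to 2.5 mM final, a workable starting level for buffer with 0.11 mM calcium. I'll heat at 95 °C for 10 minutes and spin at 3364 × g for 5 minutes. The supernatant will go through the 30 kDa cellulose plate with an identical spin. Then I'll mix equal volumes of filtrate and acetonitrile in glass and inject, handling treated and control extracts alike.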